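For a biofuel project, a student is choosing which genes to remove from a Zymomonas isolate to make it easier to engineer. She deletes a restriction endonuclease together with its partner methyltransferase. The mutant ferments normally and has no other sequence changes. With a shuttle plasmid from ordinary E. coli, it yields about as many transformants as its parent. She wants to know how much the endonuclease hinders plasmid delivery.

A quick verdict of "hardly at all" could discard the very gene she most needs to remove.

Question 1. How could strong restriction leave the counts equal?

Answer. Methyltransferase loss can derepress a methylation-dependent nuclease. The parent then cuts the plasmid for lacking its protective mark, while the mutant cuts it for carrying E. coli marks. Neither healthy fermentation nor sequencing excludes this, and how widely it occurs is unknown.

Question 2. Which measurement answers her question?

Answer. She needs an endonuclease-only mutant that still methylates. Fold restriction equals its transformants per microgram divided by the parent's, using unprotected plasmid and intervals calculated on logs. Only a ratio tightly around one supports weak restriction.

Question 3. How can she expose a substitute barrier in the double deletion?

Answer. She should compare plasmid prepared from that strain, its parent and E. coli, then repeat with competent cells grown expressing the methyltransferase or carrying empty vector. A substitute barrier predicts that the strain's own plasmid beats the targeted methylated preparations, and that the methyltransferase improves only those preparations.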